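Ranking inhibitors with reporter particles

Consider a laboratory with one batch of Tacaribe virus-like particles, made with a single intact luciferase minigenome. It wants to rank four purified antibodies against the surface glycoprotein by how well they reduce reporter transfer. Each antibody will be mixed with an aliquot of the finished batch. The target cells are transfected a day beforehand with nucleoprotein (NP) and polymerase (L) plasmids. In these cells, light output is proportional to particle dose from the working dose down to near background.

Supplying targets with NP and L is a common way to brighten this assay. It becomes a concern when the inhibitor is a defective genome thought to compete for those proteins. An abundant supply can then hide the inhibition, and untransfected targets should be the primary readout if they give enough signal.

Here the inhibitors are antibodies acting on the outside of finished particles. Extra polymerase cannot rescue a particle that never enters the cytoplasm. Because light output follows particle dose, a plateau will not conceal reduced entry either. Keep the transfected targets and run a standard neutralization assay.

1. Prepare a threefold dilution series of each antibody and of an irrelevant antibody of the same isotype.
2. Add the same working dose of particles to every dilution, and incubate for one hour at 37 °C. Include particles without antibody to define full signal, and supernatant from producers lacking L to define background.
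3. Apply each mixture to triplicate target wells. Use one transfection mix for all targets so that their helper supply is comparable.
4. After a fixed uptake period, wash the cells and add fresh medium. Read luciferase at the time used to establish the proportional response.
5. Calculate the percentage of activity remaining as 100 × (sample − background) / (no-antibody control − background).
6. Plot this percentage against the logarithm of antibody concentration, fit a four-parameter logistic curve, and find the concentration that halves the signal. If an antibody never halves it, report the value as above the highest concentration tested.
7. Confirm that the irrelevant antibody has little effect, and repeat the assay on separate days.

Rank the antibodies by these concentrations, giving the uncertainty of each. The lowest value identifies the most potent antibody under these conditions.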